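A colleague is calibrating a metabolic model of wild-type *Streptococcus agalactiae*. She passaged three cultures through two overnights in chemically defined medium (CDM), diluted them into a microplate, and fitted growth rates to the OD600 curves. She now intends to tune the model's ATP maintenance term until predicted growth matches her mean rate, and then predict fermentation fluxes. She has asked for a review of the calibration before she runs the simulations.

Acclimating cells to the assay medium is customary, but here it may have changed the genotype being modeled. One to three CDM overnights can enrich mutants in *fabT*, the gene for the fatty acid synthesis repressor. If they raised her measured rate, the maintenance term will absorb the error and pass it on to the flux predictions. Agreement among replicates would not clear them, since all faced the same selection.

She should sequence any leftover cultures, and calibrate against rates obtained as follows.

1. Replace both CDM overnights with one in Todd Hewitt (TH), where this enrichment has not been observed. This change matters most. Start at least three cultures from separate colonies on TH agar.
2. Subculture in TH to an OD600 near 0.4, and keep a pellet of each as its genetic baseline.
3. Wash twice with sugar-free CDM and start the assay near 0.05, alongside a control without sugar.
4. Leave out the first doubling or two, fit the log-linear region, and list lag separately. If the slope never steadies, insert a same-day CDM step of two or three doublings. Add up log2(final OD/starting OD) across CDM steps to document exposure.
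5. Amplify and sequence *fabT* from bulk inocula and endpoints, since a single colony can miss a mixture. Frameshifts produce overlapping traces. At a double peak, the mutant share is roughly mutant height/(mutant height + wild-type height). Clean reads leave room for variants below about 15–20% each.
6. Return cultures that grow late, diverge or improve with passage to TH, then assay them again. An advantage that survives points to mutation.

Her cultures may prove fine, as the selection is known only from one strain background in a low-potassium glucose CDM. If triplicates sequenced after one and three passages in each medium remain wild type, her preparation is reasonable. Until she has checked, the calibration is provisional.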